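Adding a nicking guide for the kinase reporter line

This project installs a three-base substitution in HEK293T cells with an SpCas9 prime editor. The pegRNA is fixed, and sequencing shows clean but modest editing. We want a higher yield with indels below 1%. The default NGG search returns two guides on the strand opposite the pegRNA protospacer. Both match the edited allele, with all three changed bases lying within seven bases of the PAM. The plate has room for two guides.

1. Check whether the search found an edit-specific (PE3b) guide. When an NGG search finds none, people tend to settle for guides that also nick unedited DNA and cause more indels, overlooking usable NAG sites. Here both hits already depend on the edit, with the changes near the PAM, where mismatches discriminate well.

2. Order these two guides as usual. NGG is preferred when selectivity is comparable, so a weakly recognized NAG site has no reason to displace either. Do not reject them for lying close to the pegRNA nick, because they act mostly after editing.

3. Sequence replicate wells together with untreated and pegRNA-only wells. The first control sets the background, and the second reveals whether the added guide does anything.

4. Calculate correction as (treated − baseline)/(1 − baseline). Use fractions of correct, indel-free reads, so that damaged alleles do not count as successes.

5. Choose the better correction-to-indel ratio among guides that stay below 1% indels and outperform the pegRNA alone. If neither passes, leave the nick out, since it has not delivered a clean gain.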